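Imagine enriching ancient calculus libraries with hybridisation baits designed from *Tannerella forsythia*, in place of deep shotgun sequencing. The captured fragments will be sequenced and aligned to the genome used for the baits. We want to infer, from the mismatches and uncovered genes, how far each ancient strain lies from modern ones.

Baits and aligners both tolerate mismatches, so both can admit related species. After excluding damage and sequencing error, the mismatch rate is roughly (1 − f)s + fd, where f is the fraction of reads from a relative, d is their divergence, and s is true strain divergence. One reference cannot separate these terms.

Therefore, assemble unenriched reads where possible and cluster with genus-wide references at 95% nucleotide identity. Remap every library with *Candidatus* Tannerella abscondita and *T. serpentiformis*-group genomes competing. If many reads move and mismatches fall, separate the species before estimating strain divergence.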